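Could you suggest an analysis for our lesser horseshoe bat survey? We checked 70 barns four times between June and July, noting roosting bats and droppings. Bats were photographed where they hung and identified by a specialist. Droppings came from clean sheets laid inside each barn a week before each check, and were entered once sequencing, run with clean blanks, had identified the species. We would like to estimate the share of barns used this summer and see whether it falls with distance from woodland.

Combine the two kinds of evidence and fit an ordinary single-season occupancy model.

Combining causes trouble when some records could come from an unused site, as with last year's droppings or calls from outside the building. You would then need to grade observations by certainty and give each sign its own false detection rate. Your clean sheets date the droppings to that week and place them indoors, and sequencing settles the species. The photographs are equally conclusive, so those extra parameters would have nothing to explain.

Score each check as 1 if it yielded either sign and 0 otherwise. Let barn use be z ~ Bernoulli(ψ), with logit(ψ) = a + b·distance, and let each check be y ~ Bernoulli(z·p). Consider barn size as a covariate on p, because bats and droppings are easier to miss in large buildings. Check fit against simulated detection histories, then report average ψ and b with intervals. Describe the result as summer use, since droppings alone do not establish a breeding colony.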